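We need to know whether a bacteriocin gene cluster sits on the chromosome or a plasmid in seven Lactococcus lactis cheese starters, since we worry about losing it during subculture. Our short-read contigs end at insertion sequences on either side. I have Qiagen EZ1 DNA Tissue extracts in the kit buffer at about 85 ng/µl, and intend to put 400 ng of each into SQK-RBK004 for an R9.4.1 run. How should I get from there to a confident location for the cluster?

First, reduce each input to 2 µl of extract, topped up with 5.5 µl of nuclease-free water. Your intended mass needs 4.7 µl, and EZ1 buffer has been reported to hinder library preparation above 2 µl. A weak library could leave too few reads spanning those insertion sequences, and the cluster would remain unplaced. The smaller volume provides 170 ng, above the roughly 125 ng from which chromosomes can close, so skip cleanup.

That ceiling is not firmly established. Use spare barcodes for two larger volumes of one extract and a bead-cleaned aliquot to see whether it matters in your hands.

Next, collect at least 50× per strain. Expect trouble closing below about 30×, a 2 kb mean read length or a 3.2 kb read N50. If reads are scarce, consider buffer carryover before adding DNA.

Assemble with Flye, trying another assembler for open chromosomes. Finally, locate the cluster and confirm that reads connect it to unique sequence beyond both repeats. Call it plasmid-borne when it lies on a separate, well-supported circle carrying plasmid replication genes.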